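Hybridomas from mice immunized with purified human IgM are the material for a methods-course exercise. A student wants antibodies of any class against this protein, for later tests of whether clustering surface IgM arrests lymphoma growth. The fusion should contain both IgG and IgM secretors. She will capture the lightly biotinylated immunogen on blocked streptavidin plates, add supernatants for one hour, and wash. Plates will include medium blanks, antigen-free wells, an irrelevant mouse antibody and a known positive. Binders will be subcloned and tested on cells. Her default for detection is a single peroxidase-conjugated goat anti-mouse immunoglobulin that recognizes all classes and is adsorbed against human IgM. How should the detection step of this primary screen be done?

For a useful clone to register, the antigen first has to stay on the plate. Hybridoma medium can contain free biotin, but the human IgM is captured beforehand, and biotin leaves streptavidin too slowly for much displacement in one hour. Light biotinylation should also leave most epitopes intact.

Next, the mouse antibody has to bind the plate rather than something in solution. Mouse hybridomas supply no competing human IgM. If the medium contains fetal bovine serum, it contributes little IgM, and that could divert only cross-reactive antibodies. Antibodies that stick to streptavidin or blocker, including sticky IgMs, will show up in the antigen-free wells. Washing may remove very weak binders, but these are poor candidates for clustering a receptor, and multivalent binding helps retain IgMs.

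The conjugate then meets two immunoglobulins, the mouse antibody and the human antigen. Recognition of the antigen would light up every coated well, but her reagent is adsorbed against human IgM, and the medium blanks and irrelevant antibody will reveal residual binding. Could adsorption also remove its ability to see mouse IgM? It removes the fraction recognizing shared epitopes, leaving antibodies to mouse-specific heavy- and light-chain determinants, so both IgG and IgM secretors should be detected.

Signal strength may differ between classes, which would matter if she were ranking affinities, but she only needs to identify binders. Nor does the later experiment require knowing the class now, since both bivalent IgG and multivalent IgM can cluster surface IgM. Whether each antibody reaches its epitope on the membrane and arrests growth is what the cell tests will establish. Separate class-specific conjugates would add work without changing which clones she wants.

She should use the single adsorbed, all-class anti-mouse peroxidase conjugate as planned, with the controls already listed.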